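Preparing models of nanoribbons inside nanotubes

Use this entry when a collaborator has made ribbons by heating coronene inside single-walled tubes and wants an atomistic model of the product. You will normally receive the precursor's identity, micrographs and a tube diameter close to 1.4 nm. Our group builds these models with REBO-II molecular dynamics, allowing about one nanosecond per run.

The decisive choice is C–H strength. Default bonds block fusion, while overly weak ones leave edges uncapped and favor cages or inner tubes.

1. In the C–H attraction, change only β, from 1.4344 to 1.54 Å⁻¹. The resulting 3.8 eV bond permits partial hydrogen loss. Keep released hydrogen so that it can recap edges.

2. Verify any other edit by finding the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with C–H parameters. Aim for 3.7–4.0 eV, remembering that the energy falls disproportionately when B is reduced.

3. Load a flexible, periodic (18,0) tube with about 33 guest carbons per nanometer, or four coronenes in 3 nm. Add Lennard-Jones interactions between wall and guest carbons (ε = 0.00284 eV, σ = 3.4 Å), because REBO-II lacks dispersion.

4. Run NVT dynamics with a 0.1 fs step and 0.01 ps damping. Ramp at 100 K/ps to 3000 K, hold for 1 ns and minimize. Higher temperatures destabilize the wall.

5. Repeat for β from 1.50 to 1.57 in steps of 0.01, since coarser spacing can skip the window entirely.

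6. Count hexagons and carbon-bound hydrogens, and calculate the guest atoms' mean distance from their best-fit plane. Choose many hexagons with about 0.6–0.8 Å nonplanarity and roughly 0.3 hydrogens per guest carbon. Ring counts alone cannot exclude cages.

7. View the product. Increase β if hydrogen-rich fragments remain, and decrease it if bare carbon bends or closes.

8. If fusion fails, run a hydrogen-free diagnostic. Fused rings there identify C–H chemistry as the obstacle.

9. Try several packings, because their influence is unknown. These settings rest on a few small systems, so rescan whenever diameter, loading, temperature or duration changes.

Tell the collaborator that the model is tuned to a known product and omits catalysts. It cannot establish rates, mechanisms or a preference for ribbons over inner tubes.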